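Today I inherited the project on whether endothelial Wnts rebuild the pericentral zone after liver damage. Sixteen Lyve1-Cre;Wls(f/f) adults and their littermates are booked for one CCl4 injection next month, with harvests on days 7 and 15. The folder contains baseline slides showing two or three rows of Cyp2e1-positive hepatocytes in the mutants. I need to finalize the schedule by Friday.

Before I can study rebuilding, I need both groups to lose comparable tissue. Those stained rows do not guarantee that. With endothelial Wls already gone, these mice may show normal enzymes and no necrosis. I cannot infer protection from band width either, since other mutants with narrow bands still get injured.

The evidence is slim, so I will use a few booked animals to check histology and ALT/AST on day 2, adding an earlier bleed.

For the main experiment, I need Cdh5-CreERT2;Wls(f/f) mice and Cre-only controls. The order matters most: CCl4 goes in on day 0, and three daily tamoxifen doses follow. I will also run both genotypes without CCl4 to see what deletion does alone.

My checkpoint is a similar ALT/AST rise on day 2, backed by histology and perivenous F4/80 infiltrates on days 3–5. If that fails, I cannot blame later differences solely on repair. If it holds, I will map glutamine synthetase, Cyp2e1 and E-cadherin on days 5, 7 and 15, expecting controls to be nearly restored within a week.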